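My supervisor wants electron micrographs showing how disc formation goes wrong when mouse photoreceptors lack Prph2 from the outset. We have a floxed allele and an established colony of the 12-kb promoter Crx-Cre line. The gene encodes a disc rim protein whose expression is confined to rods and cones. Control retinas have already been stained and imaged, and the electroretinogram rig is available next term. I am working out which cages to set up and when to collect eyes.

I will cross our Cre-positive flox/+ mice to flox/flox mates, using the driver we already keep. Assuming unlinked loci, about one pup in four will be a knockout, and another one in four will be a Cre-negative flox/flox control.

This driver does recombine in pigment epithelium and parts of the brain. That becomes a problem when the target is an essential housekeeping gene, because retinal whorls and systemic disease can then be mistaken for consequences of photoreceptor deletion. For such a target, I would import the 219-kb BAC-Crx-Cre. Prph2, however, is expressed only in photoreceptors. Other tissues lose nothing they use, so a new strain would cost months without improving the answer.

I will confirm loss of the protein on stained sections and collect eyes at postnatal day 9 for histology and micrographs of cilia and nascent discs. Electroretinograms will follow near day 15, with more sections near day 17 to track cell survival. I can interpret disc defects as a photoreceptor requirement in the ordinary way.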